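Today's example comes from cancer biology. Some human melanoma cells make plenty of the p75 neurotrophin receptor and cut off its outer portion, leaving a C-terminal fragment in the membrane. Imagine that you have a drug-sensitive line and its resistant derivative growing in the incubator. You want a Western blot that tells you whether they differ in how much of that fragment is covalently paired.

Your instinct will be to keep all reductant away from a disulfide. Do that here and you may get a long smear with hardly any monomer. The likely explanation, though unproven, is that the fragment gets caught in aggregates. Undercount the monomer, and you exaggerate the pairing.

So write this down: put 1% β-mercaptoethanol in the SDS sample buffer. That is roughly 140 mM, whereas everyday reducing buffer has 5%. The bond inside the membrane segment, called Cys257 after its position in the rat protein, tolerates enough reductant to clean up your lane.

Now let's go to the bench. Make cold lysates with protease inhibitors and 10 mM iodoacetamide, which discourages new disulfides but is no guarantee against smearing. Give each tube the same buffer, the same heat and the same wait, because partial reduction depends on all three. Don't swap in equimolar DTT, since just 20 mM can split purified dimers. Probe the intracellular domain, and look around 25–30 kDa for monomer and 50 kDa for dimer.

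Should you trust my 1%? It comes from a single lab, so test it. Split a lysate among 0%, 1% and 5%, and skip lanes between them, because reductant spreads sideways. If your dimer goes, use less. If the smear stays, use a little more. Verify that full reduction removes the upper band and that the human equivalent of C257A lacks it.

A weak dimer might simply mean scarce fragment. Blocking γ-secretase with 10 µM compound E for 16 hours gives you a positive control, at the price of changed biology. To see noncovalent partners, you would have to cross-link, say with BS3 on intact cells.

Finally, publish your reductant concentration, and remember that you are comparing two lines rather than counting dimers in living cells. With other proteins, try this only if reductant-free lanes smear, because exposed disulfides may break at 1%.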